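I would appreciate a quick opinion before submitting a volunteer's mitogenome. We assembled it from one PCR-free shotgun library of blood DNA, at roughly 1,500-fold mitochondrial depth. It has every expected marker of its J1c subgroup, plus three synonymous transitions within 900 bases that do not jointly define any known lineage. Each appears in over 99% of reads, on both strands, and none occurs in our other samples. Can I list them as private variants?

Yes, after the ordinary quality checks. Clustered surprises deserve special attention when a genome is stitched together from separately amplified fragments. There, tubes can be exchanged, and even the majority of the assembly can come from someone else, so both sides of a conflict need fresh amplification from the original DNA.

Your sequence came from a single PCR-free library. There were no separate fragments to exchange, and that retesting has no purpose here. The complete set of expected markers also fits a single maternal lineage.

Open the alignment at the three positions and confirm good base and mapping qualities. Make sure the calls are not confined to read ends or beside a misaligned indel. Nearly unanimous support at this depth makes nuclear copies an implausible explanation, and absence from your other samples argues against a shared sequencing artifact.

If the alignment looks clean, retain the J1c assignment and report the three changes as private, apparently homoplasmic variants. Include the reference version, depth and allele fractions, and go ahead with the submission.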